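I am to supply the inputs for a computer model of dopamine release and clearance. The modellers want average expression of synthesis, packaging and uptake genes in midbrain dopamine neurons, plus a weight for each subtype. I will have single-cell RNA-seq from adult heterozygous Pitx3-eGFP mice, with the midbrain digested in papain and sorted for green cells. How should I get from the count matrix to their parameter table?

My table would be wrong twice if I simply averaged the matrix and counted clusters. Cells with little dopamine transporter (Dat, or Slc6a3) can exceed half of such a dataset, and about half of those lack detectable Th and dopamine machinery. I could be handing over an average in which a quarter of the cells are not dopaminergic.

So I will classify clusters by Slc6a3, Nxph4, Gad2 and Th, then average only those expressing Th. The Th-positive, Dat-low clusters stay in, since they are dopamine subtypes too.

That filter won't repair the weights. Tissue estimates put Dat-low cells near a tenth. Dat-high neurons probably survive isolation badly, though tissue methods may also miss some Dat-low cells. I need age-matched sections, 10 μm thick, at four coronal midbrain levels, for in situ sequencing of subtype markers. I should also record how many cells get discarded or remain unclassified.

The modellers will get expression values from the Th-expressing clusters and weights from the sections.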